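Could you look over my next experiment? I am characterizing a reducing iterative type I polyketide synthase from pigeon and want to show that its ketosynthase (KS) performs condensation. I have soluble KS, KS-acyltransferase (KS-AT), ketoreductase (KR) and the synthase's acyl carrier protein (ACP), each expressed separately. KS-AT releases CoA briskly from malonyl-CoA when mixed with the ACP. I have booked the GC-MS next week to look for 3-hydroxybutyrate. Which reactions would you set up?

Order *E. coli* holo-ACP today and run it beside the pigeon ACP from the beginning. A detached ACP can accept its substrate and still give a completely blank assay with its own competent KS. A naturally independent carrier can succeed where new boundaries, times and concentrations fail. The precedent is just one bird enzyme, but yours may be a close relative.

1. Confirm the phosphopantetheine on both carriers by mass spectrometry, and use equal amounts of the holo forms.
2. Observe malonyl loading directly, with and without AT. Your CoA release could be hydrolysis, so measure that without ACP too. Check KS priming as well. If needed, particularly for the lone KS, use Sfp to load apo-ACP from acetyl-CoA and malonyl-CoA.
3. Pair each carrier (100 µM) with KS or KS-AT (5 µM), giving four combinations. Supply 5 µM KR, 4 mM NADPH and 50 µM of each acyl-CoA in 50 mM phosphate, pH 7.5, containing 1 mM DTT and 10% glycerol.
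4. Leave 50 µL reactions at room temperature for three hours. There is too much NADPH to follow at 340 nm.
5. Treat with 0.35 M KOH for 20 minutes at 65 °C. Acidify, extract with ethyl acetate, dry and silylate, then identify 3-hydroxybutyrate against a standard.
6. Check that leaving out KS or adding cerulenin suppresses the peak. An active-site cysteine-to-alanine mutant will control for host synthases.

Controlled product with either carrier demonstrates one condensation, although it does not reveal the natural rate or final product. If only the bacterial ACP works, the excised pigeon carrier is the likely obstacle. If both fail, do not declare the KS inactive. Make sure your KR reduces both acetoacetyl-ACPs, consider a construct with the ACP attached, and test the full-length enzyme in case fragmentation has impaired the KS.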